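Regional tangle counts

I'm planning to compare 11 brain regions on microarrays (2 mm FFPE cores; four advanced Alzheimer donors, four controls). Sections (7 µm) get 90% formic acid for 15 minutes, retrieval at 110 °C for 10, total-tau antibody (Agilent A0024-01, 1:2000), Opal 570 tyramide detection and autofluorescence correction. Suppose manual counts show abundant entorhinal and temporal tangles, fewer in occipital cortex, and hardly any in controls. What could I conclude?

The first thing to settle is whether the counted objects are really tangles. A total-tau antibody recognises normal as well as aggregated tau, so could the counts simply reflect regional differences in normal tau? For that to happen, normal tau would have to form structures that an observer mistakes for tangles. It is mainly axonal, however, and gives at most diffuse staining in paraffin sections, whereas tangles are dense, fibrillar, flame-shaped or globose inclusions. You are counting those shapes by eye, and your controls, which contain normal tau and receive the same retrieval and amplification, have hardly any. Normal tau therefore cannot reasonably explain the result.

The regional pattern also makes biological sense. Cortical tangles appear early in the transentorhinal and entorhinal areas, then involve the hippocampus and temporal association cortex, and reach primary visual cortex last. Even in advanced disease, occipital cortex commonly carries a lighter burden than the medial temporal lobe. An occasional entorhinal tangle in an older control would be ordinary for age.

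Each 2 mm core provides about 3.1 mm² of tissue, enough to contain roughly tens of tangles or more in heavily affected cortex and to reveal a large contrast like this one. Express the counts per mm² of grey matter and plot each donor's regions together, treating the four donors in each group as your replicates.

You could conclude that these Alzheimer donors have a much greater tangle burden than the controls, and that it is regionally selective, being heavy in entorhinal and temporal cortex and lighter in occipital cortex, as expected from the Braak pattern of vulnerability.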